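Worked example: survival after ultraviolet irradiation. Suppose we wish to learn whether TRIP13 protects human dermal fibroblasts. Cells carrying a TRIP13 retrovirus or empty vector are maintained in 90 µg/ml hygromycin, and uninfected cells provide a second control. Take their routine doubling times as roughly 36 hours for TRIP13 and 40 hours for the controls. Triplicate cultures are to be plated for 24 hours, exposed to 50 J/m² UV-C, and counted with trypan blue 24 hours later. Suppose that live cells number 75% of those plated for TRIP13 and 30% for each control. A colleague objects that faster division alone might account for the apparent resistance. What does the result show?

We can put a size on your colleague's objection. Over the full 48 hours, unirradiated TRIP13 cells would multiply about 2.5-fold and controls about 2.3-fold. That is a 1.1-fold advantage, against the observed 75/30, or 2.5-fold. Since UV slows division, the real contribution is probably smaller. For growth alone to explain the gap, TRIP13 cells would need to double about every 19 hours.

Other differences might also fail to cancel. Hygromycin or infection could stress the cells, but the empty-vector and uninfected controls agree, so neither appears important. Because the denominator is cells plated, attachment matters too, but controls would have to attach less than half as well as TRIP13 cells, which is implausible for healthy fibroblasts. Unirradiated parallel dishes would confirm that.

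The result therefore supports TRIP13 overexpression protecting these fibroblasts against UV-C, leaving roughly 2.3 times as many live cells after allowing for growth. Both control counts fell far below the number plated, which slower division alone cannot cause. Report the 75% and 30% as live-cell recovery relative to plating at 24 hours after irradiation, since lasting reproductive survival would require a colony assay.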